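A hasty observer, seeing no brightening of a worm's scavenger cells, concludes that stimulated neurons released none of their fluorescent peptide. Yet those neurons may be steadily dimming. Their contribution is probably lost among continuous secretion from other neurons and degradation within the scavengers.

Total stored lipid misleads similarly in the kidneys of mice with Fabry disease. Enzyme treatment lowers non-hydroxylated Gb3 but, for unknown reasons, hardly touches hydroxylated forms, so adding them together makes different treatments look alike. In each case, the responsive part must be examined separately.

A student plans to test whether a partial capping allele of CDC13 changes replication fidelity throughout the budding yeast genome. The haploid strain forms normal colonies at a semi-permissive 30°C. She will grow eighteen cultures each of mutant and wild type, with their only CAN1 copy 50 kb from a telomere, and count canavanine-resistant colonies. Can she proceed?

Her confidence in the site rests on colony growth, which merges millions of individual histories. Whenever most contributors are unchanged, even a drastic change in the remainder looks slight. Well-capped cells are her equivalent of the unresponsive lipid, and they obscure cells in which one DNA strand has been stripped far inward. Survivors from that minority can dominate a mutation count, so she risks mistaking a regional effect for poor fidelity everywhere.

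A capping mutant can grow normally while resection exposes hypermutable single-stranded DNA over 70 kb from the end. Provisionally expect rates about fourfold higher at 50 kb, twofold near 70 kb and unchanged by about 90 kb, although each allele and arm needs calibrating. Before starting, she should score Ddc1 checkpoint foci and add strains with CAN1 near 30, 70 and 100 kb, each with a wild-type partner. She should maintain them at 23°C, grow test cultures at 30°C, select at 23°C, and compare median rates with 95% confidence intervals at each position.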